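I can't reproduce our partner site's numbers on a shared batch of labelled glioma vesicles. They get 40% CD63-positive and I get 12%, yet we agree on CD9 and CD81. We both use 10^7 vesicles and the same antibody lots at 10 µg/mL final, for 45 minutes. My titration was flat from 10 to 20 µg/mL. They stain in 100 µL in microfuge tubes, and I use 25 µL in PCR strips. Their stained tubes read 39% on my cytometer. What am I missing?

The difference lies in your staining or materials, since their tubes read correctly on your cytometer. My first suspect is the 25 µL volume. At the same antibody concentration and vesicle number, a small reaction can undercount CD63 severalfold while CD9 and CD81 hold up. Doubling the antibody may not help, so neither a flat titration nor a large calculated excess proves complete labelling.

The reason is unsettled, and it needs checking for your clone and vesicles. Your vesicles are four times as concentrated, and you use 0.25 µg of antibody to their 1 µg, so even your 20 µg/mL point supplied only half their amount. The strips also bring more plastic per microlitre and poorer mixing, and any interfering component of the vesicle stock is four times as concentrated.

The quickest test is to stain 10^7 vesicles from one aliquot at 25 µL in strips and 100 µL in their tubes, all at 10 µg/mL. Add 100 µL in strips to separate volume from plastic, include antibody-only blanks, and dilute everything to the same vesicle concentration for reading. If the low result follows the volume, adopt their 100 µL protocol. If you need to stay small, try 2.5 × 10^6 vesicles in 25 µL and confirm that it agrees with the larger reaction. If it follows the plastic, try low-binding tubes.

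If everything stays near 12%, test your CD63 vial against theirs. A shared lot doesn't mean shared storage, and a conjugate damaged by light or freezing can still fill the binding sites while giving too little signal. If the low result follows your vial, replace it and store it dark at 4°C. Next compare incubation temperature, buffer, fixation and the delay between dilution and reading. Staining on ice, fixing before staining or leaving diluted samples standing can push a dim marker below the gate while brighter ones hold up. Then swap vesicle aliquots to check for shipping or thawing damage.

Record CD63 intensity and absolute counts throughout. Fewer positives with unchanged totals point to staining, even if intensity stays flat, whereas falling totals point to vesicle loss.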